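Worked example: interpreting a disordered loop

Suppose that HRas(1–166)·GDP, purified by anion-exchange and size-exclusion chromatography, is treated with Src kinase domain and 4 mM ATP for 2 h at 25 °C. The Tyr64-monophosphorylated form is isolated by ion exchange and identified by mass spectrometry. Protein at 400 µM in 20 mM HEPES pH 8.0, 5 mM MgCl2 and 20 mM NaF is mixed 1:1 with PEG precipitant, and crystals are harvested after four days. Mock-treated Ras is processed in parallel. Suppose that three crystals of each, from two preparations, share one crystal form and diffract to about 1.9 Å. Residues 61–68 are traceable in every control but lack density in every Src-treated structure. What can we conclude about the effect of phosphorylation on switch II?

Phosphorylation of Tyr64 disorders switch II in GDP-bound HRas under these crystallisation conditions. Residues 61–68 go from one traceable conformation to being mobile or spread over several conformations.

Electron density is an average over the molecules in a crystal, so a segment that occupies many positions fades from the map. At 1.9 Å, an ordered loop should be clear, as it is in every control. The shared crystal form and resolution make packing and data quality poor explanations for the difference. Mock treatment accounts for handling, and agreement across three crystals and two preparations argues against an odd specimen.

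Since residue 64 is itself invisible, we might ask whether the phosphate and the loop survived four days in the drop. Phosphotyrosine is chemically stable at pH 8 for far longer than that, so losing it would take a phosphatase, which is unlikely after this much purification. Loss of phosphate would also restore the control protein and its ordered loop, erasing the difference. Proteolysis would have to affect only the phosphorylated sample in both preparations, despite its further purification after kinase treatment. Neither is a credible explanation here.

The result also makes structural sense. Tyr64 lies within the missing segment, and adding a bulky group with about two negative charges can readily disrupt the weak contacts that hold this pliable loop in place.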